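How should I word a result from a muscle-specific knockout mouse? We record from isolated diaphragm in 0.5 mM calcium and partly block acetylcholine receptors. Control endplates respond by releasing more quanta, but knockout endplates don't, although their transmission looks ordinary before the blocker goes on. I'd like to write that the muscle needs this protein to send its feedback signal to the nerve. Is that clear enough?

It claims more than you have measured. The muscle might signal normally to a terminal that cannot respond in so little calcium. In fly larvae, compensation can be absent in low calcium yet present at physiological levels, even after a muscle-only knockdown with normal baseline transmission. That evidence covers one fly pathway, so test your mice directly.

Most importantly, repeat at physiological calcium, around 1.5 mM, with magnesium unchanged. Measure both genotypes with and without blocker. Prevent contraction and use two-electrode voltage clamp, because large potentials sum nonlinearly. Divide mean evoked current by mean miniature current to get quantal content, and compare within each genotype. Halved miniatures call for doubled quantal content.

If the knockout recovers, apply blocker in low calcium, switch to high with blocker still present, and record immediately. Full compensation argues for intact induction and calcium-sensitive expression, though any delay allows fresh induction.

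If only controls compensate at both concentrations, write that the protein is required across that range, leaving the stage open. For now, write "no compensation at 0.5 mM calcium."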